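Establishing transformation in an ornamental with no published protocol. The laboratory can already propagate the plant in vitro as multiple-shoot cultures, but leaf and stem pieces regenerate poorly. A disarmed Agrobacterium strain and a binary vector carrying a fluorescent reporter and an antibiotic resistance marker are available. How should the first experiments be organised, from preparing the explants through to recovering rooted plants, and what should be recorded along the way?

Use the shoot cultures as your explant source, since their meristems already regenerate. First run a kill curve, choosing the lowest antibiotic dose that stops new buds.

Slice young bud clusters into 2 to 3 mm pieces and inoculate for 20 minutes at OD600 0.5 with 100 to 200 µM acetosyringone. Co-cultivate in darkness at 22°C on barely damp filter paper without agar to limit overgrowth. Compare three, five and seven days, since Impatiens bud clusters can need about six and yours may too. Use 30 explants each, with uninoculated controls on and off selection. If expression stays poor, compare wounding and vacuum infiltration.

Rest for a week on multiplication medium with 200 mg/L timentin, then add selection. Subculture fortnightly, recutting fluorescent sectors until shoots glow uniformly, because chimeras are the main risk. Root under selection and confirm by PCR, checking for residual Agrobacterium.

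Record culture age, survival, overgrowth, fluorescence location 10 and 28 days after inoculation, escapes and independent rooted lines per explant.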